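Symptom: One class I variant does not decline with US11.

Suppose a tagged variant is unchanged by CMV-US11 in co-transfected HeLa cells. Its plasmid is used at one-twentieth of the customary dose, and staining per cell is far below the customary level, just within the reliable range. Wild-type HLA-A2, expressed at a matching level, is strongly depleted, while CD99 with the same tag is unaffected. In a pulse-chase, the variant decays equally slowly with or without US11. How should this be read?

A flat response arises either when US11 fails to send a protein for degradation or when so much of a sensitive protein is made that only a small fraction is removed. The latter can happen with CMV-driven class I in HeLa, even when US11 binds, and it is the reason to distrust a negative obtained at high expression.

That condition is absent here. The variant is already near the lowest level that can be measured well. The staining establishes this per cell, so the low signal does not merely reflect fewer transfected cells. Depletion of HLA-A2 at the same level shows that US11 and the degradation pathway can handle this load, and steady CD99 argues against a general effect on expression. The chase also examines newly made protein directly, so degradation is not being concealed by a long-lived pool at the cell surface.

There is no fault to repair, and neither further dilution nor a new promoter is called for. Take the result at face value and report the variant as resistant to US11 under these conditions.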